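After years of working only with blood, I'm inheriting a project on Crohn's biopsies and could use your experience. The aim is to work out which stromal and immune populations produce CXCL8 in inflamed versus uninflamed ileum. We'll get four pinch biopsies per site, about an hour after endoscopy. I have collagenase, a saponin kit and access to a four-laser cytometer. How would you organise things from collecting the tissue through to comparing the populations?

I'd use a short digest, unstimulated brefeldin culture and intracellular flow, backed by CXCL8 RNAscope on intact tissue. You need both because digestion induces CXCL8, and cells can carry chemokine they didn't make.

1. Collect paired sites into cold RPMI with 10% serum, recording treatment and ulceration. Have one biopsy per site put straight into formalin at endoscopy, and pool the other three. Work fresh, because freezing loses neutrophils.

2. Remove epithelium with two 15-minute washes at 37°C in calcium- and magnesium-free HBSS with 2 to 5 mM EDTA. Rinse well, since collagenase needs calcium.

3. Mince and shake in about 1 mg/mL low-endotoxin collagenase with 50 µg/mL DNase I for 30 to 40 minutes at 37°C. Filter at 70 µm and skip Ficoll. Expect a few hundred thousand cells.

4. Stain and fix one aliquot immediately. Culture the rest for three to four hours with 5 µg/mL brefeldin A. A rise over baseline supports new synthesis, which matters because neutrophils store and internalise CXCL8, and venular endothelium captures it.

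5. Block Fc receptors and stain for viability, CD45, EpCAM, CD31, CD90, podoplanin, CD14, HLA-DR, CD66b, CD3 and CD19. Fix, then stain CXCL8, keeping saponin in the antibody mix and washes. This also detects surface-bound CXCL8, so stain one cultured aliquot for CXCL8 only before fixation, on ice, at the same antibody concentration. Give each a CXCL8 fluorescence-minus-one control, as tissue autofluorescence varies between populations.

6. Report each population's abundance, percentage positive and background-subtracted intensity, comparing sites within each patient. Multiplying the three gives a rough ranking of contribution. If surface staining is appreciable, compare total minus surface intensity instead, which is approximate because fixation alters staining. Be wary of gates with fewer than about 100 cells.

7. Run RNAscope with lineage markers on the fixed biopsy, and call a population a producer when transcript and internal protein agree. If a population is positive only after digestion and culture, suspect a handling effect.

Pilot on two or three patients, dropping the surface tube if its signal is negligible, and put blood leukocytes through the digest to check for epitope loss and CXCL8 induction. If stromal yield is poor, digest the remaining fragments again. If it stays poor, make imaging your main readout.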